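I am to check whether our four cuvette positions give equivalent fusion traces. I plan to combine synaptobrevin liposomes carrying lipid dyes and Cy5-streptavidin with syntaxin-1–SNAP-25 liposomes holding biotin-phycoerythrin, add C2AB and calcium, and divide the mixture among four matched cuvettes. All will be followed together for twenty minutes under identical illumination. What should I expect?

Bleaching shouldn't separate the traces, since the exposure is equal. I do notice that I'm using just one probe arrangement, and anything held constant can hide a bias from my repeats. With synaptotagmin-1 C2AB, exchanging probes between populations can greatly change both signals, so one amplitude cannot tell me how much fusion occurred.

But that causes harm only if I translate amplitude into fusion, or compare reactions that it affects differently. I'm comparing portions of one mixture. Whatever the labelling does, it does in all four cuvettes.

I therefore expect overlapping traces if the positions are equivalent. I'll use the single orientation, normalise each trace to its starting value, and repeat with the cuvettes rotated. If a discrepancy stays with one position, I'll check its temperature and alignment.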